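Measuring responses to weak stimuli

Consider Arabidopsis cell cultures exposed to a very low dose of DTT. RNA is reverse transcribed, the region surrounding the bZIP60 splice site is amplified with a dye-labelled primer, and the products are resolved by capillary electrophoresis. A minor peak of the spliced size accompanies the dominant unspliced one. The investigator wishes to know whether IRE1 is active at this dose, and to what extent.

The natural first move is to express the minor peak as a percentage of the total. This overstates splicing, since PCR over the double hairpin can generate that peak from unspliced molecules alone. Genomic DNA must therefore be amplified in parallel, under identical conditions and at comparable unspliced input, and its signal subtracted. Only values clearly beyond the scatter of these control replicates indicate splicing. Where detecting the minor product saturates the major one, peak area is read against a spliced RNA standard curve and reported as background-corrected copies per microgram.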